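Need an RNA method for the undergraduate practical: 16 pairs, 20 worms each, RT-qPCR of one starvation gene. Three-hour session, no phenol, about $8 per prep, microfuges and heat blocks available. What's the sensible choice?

I'd use a proteinase K lysis and put the lysate straight into reverse transcription. It digests the cuticle, needs only heat blocks, and avoids losing a tiny sample on a column. This is a single-worm method that scales to small pools. The warm digest can partly degrade the RNA, which RT-qPCR usually tolerates if you keep amplicons short (about 70 to 150 bp) and lysis times equal.

1. Prepare lysis buffer containing 5 mM Tris pH 8, 0.5% Triton X-100, 0.5% Tween 20, 0.25 mM EDTA and 1 mg/ml proteinase K, adding the enzyme on the day.
2. Rinse 20 staged worms to remove bacteria and transfer them in minimal liquid into 20 µl of buffer. Freezing at −80 °C helps lysis.
3. Heat at 65 °C for 10 to 15 minutes, then 85 °C for 1 minute, and put on ice. Check that your blocks really inactivate the protease, as any carryover destroys the RT enzyme.
4. Treat with a heat-labile dsDNase, then reverse transcribe about 2 µl in a 10 µl reaction.
5. Dilute the cDNA fivefold and use 2 µl per 10 µl SYBR reaction, with primers spanning exon junctions. Include a reference gene such as cdc-42 or pmp-3, plus no-RT and no-template controls.

Lysis costs pennies, and small reactions should keep you near budget, though price the DNase and RT first. Allow about 90 minutes to reach cDNA and 30 for plate setup, then let the qPCR finish after class.

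Have each pair do fed and starved samples if the budget allows, or split the conditions across the class. If the target is still open, acs-2 rises strongly after a few hours of fasting. Students pick slowly, so freeze tubes of worms beforehand, and run the whole protocol once yourself, keeping that cDNA as a backup.

A one-step RT-qPCR mix is better if time is tight. Choose a micro-scale silica column after proteinase K digestion if your trial shows inhibition, though it may take most of the $8.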